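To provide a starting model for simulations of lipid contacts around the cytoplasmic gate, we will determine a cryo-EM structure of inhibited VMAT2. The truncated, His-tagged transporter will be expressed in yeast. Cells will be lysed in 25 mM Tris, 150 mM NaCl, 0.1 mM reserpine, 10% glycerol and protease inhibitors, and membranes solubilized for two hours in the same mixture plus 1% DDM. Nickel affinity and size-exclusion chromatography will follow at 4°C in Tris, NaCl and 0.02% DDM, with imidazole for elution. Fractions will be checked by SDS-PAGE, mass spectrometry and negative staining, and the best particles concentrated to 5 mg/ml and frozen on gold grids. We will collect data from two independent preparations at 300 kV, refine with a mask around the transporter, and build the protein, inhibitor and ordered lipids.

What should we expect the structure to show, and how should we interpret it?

The hoped-for picture is a cytoplasm-open transporter with reserpine in its central cavity, but this preparation may not deliver it. Adding an inhibitor at lysis works when its site is accessible in unenergized protein. Reserpine's nearly irreversible binding is characteristic of intact vesicles, where a proton gradient drives VMAT2 toward the cytoplasm-facing state. Broken yeast membranes without added ATP will sustain little gradient, and DDM abolishes it. The tight complex may therefore form poorly, and loosely bound drug can wash away over two columns run without reserpine.

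There is consequently a substantial risk, though no certainty, of an empty transporter that is lumen-facing or occluded, with its cytoplasmic gate shut. Results on whether reserpine added only at extraction survives purification are mixed across labs. That would change the very surface whose lipid contacts are to be simulated. Gels, protein mass spectrometry and negative staining would all look satisfactory, and two preparations would probably agree.

The protein's small size could limit alignment, but that failure would be evident in the map. Yeast expression and DDM limit what can be said about native lipids, and elongated densities may be detergent, yet neither prevents using the protein in a simulated bilayer. A wrongly assigned state is more dangerous because it would pass unnoticed into every trajectory.

Keep reserpine at about 10 µM through purification and freezing, recognizing that this counters washout but cannot guarantee binding. Then assign the state from maps refined without a ligand model, examining both gates before building any inhibitor. An open cytoplasmic pathway with density for both the fused rings and the trimethoxybenzoyl arm, in both preparations, supports an inhibited structure. A closed cytoplasmic gate without that density should be reported as apparently unliganded VMAT2 and should not seed simulations of the reserpine-bound state.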